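How much does being in the right place prove? I've been reading about worm embryos, where paired gut cells rotate from left and right to top and bottom. In some mutants the nuclei reach those positions while the cells stay put, so scoring nuclei hides much of the failure.

Likewise, cones of actin travel along bundles of fly sperm to separate them. They can make the trip without wrapping each sperm in membrane. In both cases, position looks normal while a more demanding job goes undone.

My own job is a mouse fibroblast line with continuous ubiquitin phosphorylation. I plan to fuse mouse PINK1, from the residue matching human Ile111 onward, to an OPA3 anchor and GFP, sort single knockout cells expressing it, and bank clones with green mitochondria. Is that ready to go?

Green mitochondria are my well-placed nuclei and travelling cones, and phosphorylation is the unexamined job. I could bank a freezer box of inactive clones.

Anchored human PINK1 can accumulate without detectably phosphorylating ubiquitin or Parkin, even after depolarization, probably because it misses the TOM import complex. My boundary preserves the required N-terminal helix, but my route has that same weakness. Since other labs see Parkin recruitment, and mine is the mouse protein, this remains a suspicion.

Before banking, I'll blot phospho-Ser65 ubiquitin after three hours of vehicle or 10 µM CCCP, alongside wild type, a kinase-inactive mutant and the same fragment behind an HSP60 presequence. If only the imported versions work, I'll use one and accept having to depolarize.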